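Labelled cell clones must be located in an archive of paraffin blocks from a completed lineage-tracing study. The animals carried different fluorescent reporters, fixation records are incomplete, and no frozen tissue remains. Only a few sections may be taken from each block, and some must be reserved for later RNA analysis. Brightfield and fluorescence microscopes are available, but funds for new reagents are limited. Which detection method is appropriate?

Use chromogenic immunohistochemistry against the reporters, because survival of native fluorescence in paraffin varies between reporters, tissues and labs. Two antibodies may suffice: polyclonal anti-GFP also detects YFP and CFP, while a suitable anti-RFP detects tdTomato and mCherry. Match them to the genotypes.

First, inspect one dewaxed section, mounted in aqueous medium with DAPI, beside a reporter-negative control. Strongly expressed reporters can remain visible, but image before heat retrieval, which may destroy the signal. Then stain the same section to check the result. This costs almost nothing, and surviving colours may distinguish related reporters that antibodies cannot. A dark section does not exclude labelled clones.

Optimise on expendable positive and reporter-negative tissue, starting with pH 6 citrate retrieval for 20 minutes, a peroxidase block and HRP polymer with DAB. Try pH 9 if staining is weak. Choose immunofluorescence when two reporter families must be distinguished in one section.

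Cut adjacent RNA sections in the same session with a clean blade, and store them unstained at -80°C.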